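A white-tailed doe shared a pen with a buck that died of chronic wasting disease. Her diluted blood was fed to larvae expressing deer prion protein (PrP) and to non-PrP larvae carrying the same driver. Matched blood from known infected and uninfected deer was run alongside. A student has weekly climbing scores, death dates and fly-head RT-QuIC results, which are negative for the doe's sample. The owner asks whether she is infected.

**Does the RT-QuIC result clear her?**

No. Infected brain produces seeding in these flies, but infected blood can cause premature climbing failure and death without detectable seeding.

**Which comparison decides the call?**

Compare per-vial slopes of climbing against age with those for uninfected blood, within each genotype. Provided the controls worked, significantly faster decline exclusively in PrP flies is presumptively positive. Shorter survival strengthens that interpretation.

**Why only presumptively?**

Field accuracy is unknown, and the toxic agent is not formally proven to be prions. Confirm using the doe's own samples.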